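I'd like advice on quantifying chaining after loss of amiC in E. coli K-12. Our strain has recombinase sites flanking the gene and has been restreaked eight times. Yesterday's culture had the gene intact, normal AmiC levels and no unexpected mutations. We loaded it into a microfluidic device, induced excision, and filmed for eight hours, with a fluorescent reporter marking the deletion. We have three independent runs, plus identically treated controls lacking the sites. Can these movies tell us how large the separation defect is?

Align each lineage to the appearance of its excision signal, and compare its chaining with controls over the same period. Your movies are suitable for this.

Restreaking becomes a concern when cells already lack an amidase, because they may adapt and look milder despite a clean genome. Your eight restreaks took place with a working gene, and you watched the deletion from its beginning. There is no earlier mutant state to recover, so you need no rebuilt strain or passage series.

Count cells per chain at regular intervals and plot the full distribution. Measure elongation rate and the time from constriction to separation as well. Keep pairs that are still joined at the last frame as censored observations, and record chains extending out of view as minimum lengths.

Plot the results against generations since excision, since inherited AmiC takes time to dilute. Calculate the difference from the control within each run, then summarise across the three runs. Report that as the separation defect during the first eight hours after inducing deletion.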